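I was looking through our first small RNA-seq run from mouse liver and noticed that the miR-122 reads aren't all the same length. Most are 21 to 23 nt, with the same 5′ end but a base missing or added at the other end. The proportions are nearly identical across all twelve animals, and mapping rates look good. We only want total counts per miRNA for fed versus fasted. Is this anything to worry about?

No, this is normal. Those are 3′ isomiRs, produced by slightly variable processing, trimming and the addition of a nucleotide or two, usually A or U. Liver miR-122 is well known for them. Because the 5′ end is unchanged, they share the same seed and should have largely the same targets, and the matching proportions across twelve animals suggest consistent library preparation.

For your comparison, sum them into one count per mature miRNA. Just check that your pipeline tolerates two or three bases of variation at the 3′ end rather than requiring an exact match to the reference. Standard tools such as miRDeep2 and miRge handle this routinely.

Then put the raw summed counts into DESeq2 or edgeR, keeping miRNAs with roughly ten or more reads in at least as many animals as your smaller group. Use the package's own normalization rather than simple reads per million, because miR-122 takes up so much of a liver library that a shift in it can make everything else appear to move the other way.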